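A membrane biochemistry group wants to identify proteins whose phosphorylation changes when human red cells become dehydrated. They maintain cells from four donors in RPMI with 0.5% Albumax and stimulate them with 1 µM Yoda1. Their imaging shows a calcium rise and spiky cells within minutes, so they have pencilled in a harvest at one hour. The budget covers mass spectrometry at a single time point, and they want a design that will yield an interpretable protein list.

The harvest time follows from how a red cell loses water.

1. Water follows solute. Opening PIEZO1 admits calcium and sodium and lets potassium out. Calcium then opens the Gardos channel, releasing more potassium. The cell shrinks only as potassium loss outruns sodium gain, so neither a calcium signal nor a shape change establishes dehydration.

2. Net loss accumulates at a rate that depends on the medium. With 1 µM Yoda1, it becomes detectable within 30 minutes in saline containing 2 mM calcium, but takes about 6 hours in RPMI/Albumax. RPMI's 0.42 mM calcium is the probable reason. A one-hour harvest would therefore describe stimulated cells with essentially normal water content.

3. Lysis reports the remaining solute. A cell holding N osmoles swells at tonicity C to approximately V = b + N/C, where b is its solid volume. It bursts at a critical volume Vc, so half-maximal lysis occurs at C50 ≈ N/(Vc − b). Solute loss thus makes ΔC50 = C50(treated) − C50(vehicle) negative.

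4. A pilot must therefore span the delay. Sample at 0.5, 3, 6 and 24 hours at 37 °C with donor-matched vehicle, expecting ΔC50 near zero through about 3 hours. Dilute 10 µL into 250 µL of graded hypotonic saline, centrifuge after 5 minutes, read supernatants at 415 nm and fit four-parameter sigmoids.

5. Inactive drug would also give zero. Exclude this by dosing for 30 minutes in 149 mM NaCl, 4 mM KCl, 2 mM CaCl₂ and 2 mM HEPES, pH 7.4.

6. Because C50 also depends on Vc, confirm late shifts with pellet water, (wet mass − dry mass)/dry mass, corrected for trapped medium.

Harvest when both measures have fallen, probably between 6 and 24 hours. Evidence for the exact onset is limited, so let the pilot decide. Even then, some hits may reflect calcium signalling itself.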